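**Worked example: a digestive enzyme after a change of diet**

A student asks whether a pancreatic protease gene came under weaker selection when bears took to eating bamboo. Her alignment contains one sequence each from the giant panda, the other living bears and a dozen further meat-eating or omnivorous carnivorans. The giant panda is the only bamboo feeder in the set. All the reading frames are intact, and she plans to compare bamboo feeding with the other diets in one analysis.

Run RELAX once, with the panda's terminal branch as test and the remaining branches as reference. Separate subclade tests are needed when several lineages share one fitted K, since one of them can mask an opposite shift in another. Here the test set is a single branch, so there is nothing to divide.

Read the result in the ordinary way. A significant K below 1 supports relaxation, though not loss of function, and a significant K above 1 supports intensification. One branch offers limited power, so a nonsignificant outcome leaves her question open.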